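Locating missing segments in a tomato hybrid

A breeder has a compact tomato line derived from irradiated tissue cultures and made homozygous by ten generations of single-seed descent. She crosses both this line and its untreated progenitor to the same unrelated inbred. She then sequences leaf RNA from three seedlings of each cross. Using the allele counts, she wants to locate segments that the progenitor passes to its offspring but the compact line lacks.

Requiring replicate agreement can hide deletions among clonally multiplied plantlets, which may inherit different cell lineages and need individual analysis. These seedlings, however, each began as one fertilized egg from homozygous parents, so all inherit the same deletions. The usual consensus filter is appropriate.

Select well-covered sites that are heterozygous in every control hybrid. Keep those where all three test seedlings lack the progenitor's allele, and look for runs across neighboring genes. Check each run in genomic DNA to exclude silencing, and confirm copy number by sequencing depth or digital PCR.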